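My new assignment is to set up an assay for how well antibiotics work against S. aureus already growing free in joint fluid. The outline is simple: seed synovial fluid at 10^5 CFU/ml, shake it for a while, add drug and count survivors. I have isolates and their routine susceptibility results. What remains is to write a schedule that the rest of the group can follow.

Aggregates enlarge as these cultures incubate, so the hour I add drug determines the size I test. I can expect 5–30 µm at around 6 hours and visible clumps by around 9. Both occur in infected joints, and a schedule chosen for convenience would pick between them blindly. I'll name the target size first and dose when the culture reaches it. Because findings vary among laboratories, I need an imaging pilot for each isolate and fluid lot. Size may alter efficacy, so any general claim must wait until I've tested both.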